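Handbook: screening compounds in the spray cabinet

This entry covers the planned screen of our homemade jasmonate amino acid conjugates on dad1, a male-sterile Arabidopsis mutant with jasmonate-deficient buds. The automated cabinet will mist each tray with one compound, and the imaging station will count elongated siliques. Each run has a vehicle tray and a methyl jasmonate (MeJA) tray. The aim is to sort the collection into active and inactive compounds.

A run scored against MeJA alone could put an active hormone on the inactive list. In the jasmonate-deficient mutant aos, sprayed MeJA reliably restores fertility, while sprayed homemade jasmonoyl-isoleucine (JA-Ile), the known active hormone, yields essentially no siliques. The failure is known in aos and aos gh3.10 jar1. It may not carry over to dad1 in our cabinet, so check as follows.

1. Add a JA-Ile tray from the first run, matching the candidates in route, vehicle, dose and schedule. This matters most, because it tests whether the screen can detect an active conjugate.
2. Keep the MeJA tray, which shows that the plants can be rescued. Treat and house it separately, since MeJA is volatile.
3. Compare siliques on those two trays before scoring candidates. Flower extracts are no substitute, because aos flowers can contain a sprayed conjugate and its metabolites yet remain sterile.
4. Score negatives only if JA-Ile rescues reproducibly. Otherwise, enter every failed candidate as inconclusive and keep it in the collection.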